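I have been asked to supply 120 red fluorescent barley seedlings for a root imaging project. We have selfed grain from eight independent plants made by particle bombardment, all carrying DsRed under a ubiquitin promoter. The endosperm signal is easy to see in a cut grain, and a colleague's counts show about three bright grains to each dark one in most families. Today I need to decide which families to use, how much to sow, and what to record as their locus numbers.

Ordinarily I would sow bright grains and count on bright plants, but that assumes the seedling expresses whatever the endosperm does. The two normally inherit the same inserts, yet after bombardment a glowing endosperm can sit beside a dark embryo, even with a constitutive promoter. In wheat the shortfall is roughly a tenth overall, with many events losing almost nothing and a few losing everything. Our 3:1 counts cannot exclude that. I don't know the rate for barley, so I must measure agreement in each family.

1. I will halve about 60 grains per event, including dark ones, and germinate the embryo halves for a few days in numbered wells.
2. I will record each grain as bright in both tissues (a), endosperm only (b), seedling only (c), or neither (d).
3. From N bright endosperms I can expect N × a/(a+b) expressing seedlings. Getting 120 therefore takes about 120 × (a+b)/a grains, plus an allowance for germination. If n bright endosperms give no mismatch, the 95% upper limit on failure is about 3/n, or 7% for 45.
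4. I will test each tissue separately against 1:1, 3:1 and 15:1, summing (observed − expected)²/expected and rejecting a ratio above 3.84. Possibly none will fit. Even matching ratios would not show that the same grains were positive.
5. I will report the results as numbers of expressing loci, since several copies can segregate together as one.
6. I will choose the final plants by their root fluorescence, use PCR on dark seedlings to separate silent carriers from noncarriers, and look at expression again next generation.

All eight families stay until those paired scores are in. If I committed to one now and its embryos were all dark, no amount of extra sowing would fill the order.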